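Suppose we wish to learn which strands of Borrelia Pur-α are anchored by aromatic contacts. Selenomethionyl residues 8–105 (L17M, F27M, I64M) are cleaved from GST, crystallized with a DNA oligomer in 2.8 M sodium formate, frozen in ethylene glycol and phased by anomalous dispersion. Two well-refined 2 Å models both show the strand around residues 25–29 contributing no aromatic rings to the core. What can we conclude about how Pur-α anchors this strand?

The first consideration is which sequence the models describe. The crystallized protein carries F27M, so a phenylalanine in the middle of residues 25–29 has been replaced by selenomethionine for phasing. Neither model could show a ring at that position, however good the refinement, and their agreement only reflects the shared substitution.

This matters because methionine is usually introduced at hydrophobic positions where it can fill the original space without disturbing the fold. A normal-looking strand with selenomethionine packed into the core is just what would be expected if Phe27 anchors the native strand. Even one such ring would reverse the conclusion.

The structures therefore cannot show that native Pur-α anchors this strand without aromatic contacts. They show that the mutant can fold without a ring there, and Phe27 most likely supplies one in the wild type. The next step is to inspect residue 27, whose selenium peak should locate the side chain, and check whether it is buried and whether a phenylalanine rotamer fits. A structure retaining Phe27 would establish the contact, while comparing the stability of wild type, F27M and F27L would test how much the aromatic character matters.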